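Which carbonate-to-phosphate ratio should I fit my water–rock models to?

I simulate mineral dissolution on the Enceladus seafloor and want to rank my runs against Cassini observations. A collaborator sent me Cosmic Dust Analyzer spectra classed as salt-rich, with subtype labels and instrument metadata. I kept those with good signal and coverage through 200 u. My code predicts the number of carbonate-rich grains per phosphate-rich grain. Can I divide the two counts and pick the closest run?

Split the spectra by trigger mode first, because the ratio you fit should probably use only those triggered by the impact charge. Read the mode from the metadata, or check whether the early lines, including Na⁺ at 23 u, were captured.

The other recordings began when an abundant ion hit the multiplier, so they omit that ion and everything lighter. That usually costs a salty grain its Na⁺ line. A carbonate grain still gets classed as salt-rich thanks to its cluster peaks, but a phosphate grain has no such fallback. Your quality cuts don't help, since the loss is at low mass and happened before you received the files.

Next, make a table of subtype by mode. Let f be the impact-triggered fraction of all the salt-rich spectra. The chance of all k phosphate spectra falling in that group by accident is f^k. Use a binomial tail if a few fall outside it.

If chance is a poor explanation, recount both subtypes among the N impact-triggered spectra. With c carbonate and k phosphate spectra there, your target is c/k. Do the actual recount, as multiplying the old ratio by f only approximates it. Give the phosphate share too, as p = k/N with standard error √[p(1−p)/N]. For small counts, use exact binomial intervals. An interval on q = k/(c+k) converts to one on your ratio through (1−q)/q.

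Keep every run compatible with that interval. Then repeat the ranking with the unrestricted counts as a low-phosphate case. That ratio could be around three times too high, enough to favour different chemistry.

Be aware that the mechanism is inferred from a handful of grains, and that equal readiness to trigger on impact is an assumption. If phosphate grains trigger that way more easily, you will overcorrect. Try reclassifying complete spectra with everything through Na⁺ removed, and look for peaks at 125, 165 and 187 u among ion-triggered spectra your collaborator excluded.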